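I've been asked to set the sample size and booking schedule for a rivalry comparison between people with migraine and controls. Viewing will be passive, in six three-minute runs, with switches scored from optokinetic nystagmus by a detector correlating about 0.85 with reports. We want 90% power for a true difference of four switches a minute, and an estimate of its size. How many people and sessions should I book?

Group differences in reaction time needn't trouble me, since nobody presses anything in those runs. What does trouble me is that the target is in real events and the data will be in detected events. If detection loses a percentage and adds a constant background, subtraction cancels the background but leaves the percentage loss. At an illustrative 70% detection, my four switches become 2.8. With the same measured scatter, I'd need about twice the people, and could otherwise mistake a real effect for none.

This is probably why nystagmus scoring inflates slow switchers' rates and deflates fast switchers', despite good correlations. Our gap will likely be understated, but evidence from a single detector can't tell me by how much. Nor can I count on lighter smoothing to rescue it, because the misses needn't be brief percepts.

So I'll book a pilot first, with reported rivalry and physical replay for slow and fast switchers from each group. I'll fit detected against reference rates, comparing slopes, intercepts, blinks and tracking loss between groups. If errors are shared, I'll power for four times the slope, using the scatter of measured rates and a margin for changes under passive viewing. If they differ, I'll simulate power with each group corrected separately before fixing the bookings.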